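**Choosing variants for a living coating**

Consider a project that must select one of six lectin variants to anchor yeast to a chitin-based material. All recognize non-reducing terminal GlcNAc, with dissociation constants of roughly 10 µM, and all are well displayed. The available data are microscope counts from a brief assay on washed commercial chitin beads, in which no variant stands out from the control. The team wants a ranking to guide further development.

A ranking is meaningful only if the test surface can support adhesion. Here each polymer chain supplies one potential site, often hidden within the solid. When sites are too sparse for simultaneous contacts, useful and useless variants alike wash away, and ordering their counts merely orders noise.

The counts should therefore be collected again after partial hydrolysis with endo- and exochitinases, which creates additional chain ends. A provisional range is 0.1–1 mg/mL enzyme for 15, 60 or 240 minutes at pH 6 and 25 °C. Remove the competing soluble products by washing, and select the mildest condition that preserves the beads while distinguishing displaying from non-displaying yeast.

Assay every variant and the control on that single batch, with untreated beads in parallel. After two identical washes, calculate attached/(attached + free) from about ten fields. Rank only differences that persist on repetition.

Experience with this treatment covers just one lectin and bead source, so the parallel comparison is essential. If attachment depends on digestion, test whether the final coating material needs it too.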